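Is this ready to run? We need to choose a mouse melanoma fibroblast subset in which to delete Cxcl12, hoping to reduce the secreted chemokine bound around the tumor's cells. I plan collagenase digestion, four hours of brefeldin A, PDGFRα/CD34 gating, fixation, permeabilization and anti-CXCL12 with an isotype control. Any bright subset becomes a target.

Best answer: Your readout pools each cell's exterior and interior, so anything stuck on gets counted as contents. Phage uptake assays suffer likewise: particles left on the membrane inflate the number thought to have entered.

Your hitchhiker is captured CXCL12. CD34-low fibroblasts in this model stain mostly at the surface, so you could delete the gene in cells that make little.

Permeabilized staining includes that surface pool, whatever the brefeldin A and isotype suggest. Before running, add a matched aliquot stained cold and intact, then fixed and permeabilized. Subtract backgrounds, and compare subsets on total minus surface as an estimate. Commit to a target only once sorted-cell qPCR supports it too.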